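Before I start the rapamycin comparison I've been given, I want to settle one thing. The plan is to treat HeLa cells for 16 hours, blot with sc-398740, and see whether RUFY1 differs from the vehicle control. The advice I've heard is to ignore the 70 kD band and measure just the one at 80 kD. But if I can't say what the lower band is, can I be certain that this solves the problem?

Yes, for the background from that band. Signal outside my measurement box doesn't enter my number, so I don't need to know its source. That holds even if rapamycin changes its intensity.

The reason for excluding it is solid too. In HeLa lysates, this antibody picks up long RUFY1 at 80 kD, whereas its 70 kD band is non-specific and stays after RUFY1 knockdown. If I added a constant background to both conditions, I'd drag their ratio toward one and understate any drug effect.

What I won't get is total RUFY1. Whether the short isoform contributes a little to the lower band is unsettled, but that band comes mainly from something else, so I can't use it to follow the short form. My conclusion will concern the long form only.

I don't need a preliminary experiment to justify this. I'll separate the bands well, measure the upper one against α-tubulin, and report the rapamycin-to-vehicle ratio as long-isoform RUFY1.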